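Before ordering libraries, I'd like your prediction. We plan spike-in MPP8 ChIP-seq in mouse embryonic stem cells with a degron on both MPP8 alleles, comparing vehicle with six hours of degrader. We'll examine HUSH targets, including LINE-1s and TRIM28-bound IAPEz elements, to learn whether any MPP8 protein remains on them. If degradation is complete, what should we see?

A genome-wide loss could be hidden by scaling to read depth, but your spike-in prevents that. You are following a protein with several partners, and such a signal misleads when it is all credited to one of them. MPP8 binds TRIM28-occupied elements independently of HUSH, and can even increase there as HUSH disappears. Claims about the complex therefore need its defining subunit, TASOR, in each condition, with sites sorted by TRIM28.

Your question, though, concerns MPP8 itself. Both pools may well be present, but both carry the degron, and a survivor from either would count. Run the MPP8 ChIP as planned, and expect complete degradation to bring both repeat families down to background.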